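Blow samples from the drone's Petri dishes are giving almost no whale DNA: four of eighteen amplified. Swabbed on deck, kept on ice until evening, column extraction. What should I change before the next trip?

My first change would be to preserve each sample as soon as the drone lands, and my second would be to collect more blow per sample. Blow carries very little whale DNA, so modest losses are enough to cause failures.

- Swab the dish and lid immediately with one flocked swab, moistened with buffer if the droplets have dried. Put it straight into about 0.5 to 1 ml of DNA/RNA Shield or your kit's lysis buffer, and pipette in any visible liquid. Freeze ashore.
- Aim for two or three blows from the same whale, roughly 2 to 3 m above the blowhole if your permit allows. Carry several dishes, pool them, and record how wet they were. Keep them closed in transit if you can, to limit drying and spray.
- Digest the swab and all its liquid with proteinase K, spin the swab dry, and load everything onto one column. Elute in 30 to 50 µl of warm buffer, passing it through twice. A micro column with carrier RNA helps at these quantities.
- Target a mitochondrial fragment of about 100 to 200 bp, with BSA and around 40 cycles. Long fragments and nuclear markers fail much sooner, so run any genotypes at least in triplicate.

Before travelling, test your existing extracts with that short assay, neat and diluted 1:5, alongside aliquots spiked with known whale DNA. If dilution helps or the spike is suppressed, you have inhibition and need a cleanup. If the short assay alone rescues them, your original target was too long or too scarce. If only the spiked reactions work, too little DNA is reaching the tube. Putting dilute tissue homogenate on a dish and processing it normally will then show whether you're losing it after collection.

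Take seawater and unused dish blanks, since greater sensitivity also picks up contamination. If you need dependable individual genotypes, keep sloughed skin or permitted biopsies as your fallback.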